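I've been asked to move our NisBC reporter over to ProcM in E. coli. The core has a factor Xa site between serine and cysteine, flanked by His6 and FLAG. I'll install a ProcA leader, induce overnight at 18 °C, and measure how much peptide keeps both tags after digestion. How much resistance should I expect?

Leader recognition is the obvious worry, but ProcA is ProcM's own partner. What bothers me more is carrying an attachment into a new partnership. Added charge or bulk can disturb one interaction while sparing another. Dyes on fiber-forming peptides are similar: apparent mixing can change when two peptides trade dyes, probably because each is perturbed differently.

My attachment is FLAG, and its new partner is ProcM. Resistance may well sit at background, and I'd be tempted to call a working enzyme dead.

The tags are part of the substrate. ProcM accepts many natural cores, yet can leave uncyclized a FLAG reporter that NisBC handles well. The more neutral HA can rescue it, probably by removing dense charge, though the evidence is thin. I'll build a His6/HA version and run both, each with a no-synthetase control. I expect HA to do better, and I'll revisit the tags at every change of enzyme.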